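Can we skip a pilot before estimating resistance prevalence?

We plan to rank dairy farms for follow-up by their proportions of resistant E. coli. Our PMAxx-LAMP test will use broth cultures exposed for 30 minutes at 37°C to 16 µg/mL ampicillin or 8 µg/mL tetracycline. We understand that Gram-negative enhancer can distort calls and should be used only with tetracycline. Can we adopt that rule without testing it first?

Yes, that pairing works for E. coli under these conditions. Adding enhancer after ampicillin would hide resistance, while omitting it after tetracycline would inflate it. Include drug-exposed resistant and susceptible strains in each run, since live and heat-killed controls overlook both faults.

Isolates may respond differently, and roughly one call in eight can still disagree with earlier broth microdilution, including false susceptibility, though isolate changes or reference errors may contribute. Adopt the rule now, report the proportions as presumptive, and settle close farm rankings by microdilution.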